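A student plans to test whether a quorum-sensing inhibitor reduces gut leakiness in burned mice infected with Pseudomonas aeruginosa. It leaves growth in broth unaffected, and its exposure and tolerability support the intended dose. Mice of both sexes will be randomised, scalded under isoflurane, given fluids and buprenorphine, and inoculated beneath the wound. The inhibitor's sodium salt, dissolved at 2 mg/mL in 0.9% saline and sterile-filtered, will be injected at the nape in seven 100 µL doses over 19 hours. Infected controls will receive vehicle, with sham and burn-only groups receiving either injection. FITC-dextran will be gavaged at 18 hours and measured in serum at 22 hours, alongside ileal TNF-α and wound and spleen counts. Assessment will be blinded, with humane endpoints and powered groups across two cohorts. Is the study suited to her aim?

Repeated injections could themselves affect a burned mouse, so the dosing deserves a look first. Seven doses add 0.7 mL of saline, which is meaningful resuscitation, but vehicle controls receive the same fluid and handling. The drug totals 1.4 mg, so its extra sodium should be negligible beside the saline, and there is no organic solvent to disturb the gut. Injection at the nape avoids the abdomen, and exposure and tolerability are already supported. Buprenorphine and isoflurane can slow gut transit, but they are shared across the groups being compared.

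Unchanged growth in broth does not guarantee unchanged bacterial numbers in a mouse. However, disarming the bacteria could legitimately improve their clearance, and wound and spleen counts will help her interpret that. Less leakiness accompanied by lower counts would still answer her question. The sham and burn-only groups given inhibitor should reveal direct effects on the host or fluorescence from the compound. Bacterial pyoverdine is unlikely to interfere much, because it is excited at substantially shorter wavelengths than fluorescein.

The remaining issue is that serum FITC-dextran reflects removal as well as entry. The usual small tracer is cleared by the kidneys, and a burn with spreading infection can reduce filtration by 22 hours. If the inhibitor eases sepsis and preserves kidney function, serum fluorescence could fall without a matching improvement in the barrier. Uninfected controls would not reveal this, and lower TNF-α and bacterial counts would fit either explanation. Fluids reduce this risk, and real gut injury is likely in this model, so I would expect clearance to exaggerate a benefit more readily than create one.

I am fairly confident that the study suits her aim, and she should go ahead with the groups and dosing as planned. My one precaution is to measure creatinine in the terminal serum she is already collecting. Similar values across infected groups would support a barrier interpretation, while a marked difference would flag a risk of overstating the protection.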